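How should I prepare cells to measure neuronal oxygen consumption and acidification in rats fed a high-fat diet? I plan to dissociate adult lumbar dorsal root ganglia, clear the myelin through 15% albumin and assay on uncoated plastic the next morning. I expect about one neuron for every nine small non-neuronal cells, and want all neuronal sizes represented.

Best answer: Your cells differ greatly in size as well as abundance. A whole-well rate weights each cell by its activity, so a few big cells can outweigh a crowd of little ones. Judging by numbers, you would credit the glia with too much, purify, and risk losing your largest neurons.

In overnight adult rat cultures, non-neuronal cells can contribute minimally even to acidification, probably because of that size gap. The evidence is limited, so try the mixture with a control. Shortly after plating, wash sister wells repeatedly with medium: most neurons come off, while the other cells stick. Next day, assay washed and mixed wells together, then stain with NeuN and DAPI to confirm that plenty of non-neuronal cells stayed.

For each readout, divide the background-corrected washed rate by the mixed rate, and multiply by the ratio of non-neuronal counts, mixed over washed. If that share is too small to explain your diet effect, skip purification.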